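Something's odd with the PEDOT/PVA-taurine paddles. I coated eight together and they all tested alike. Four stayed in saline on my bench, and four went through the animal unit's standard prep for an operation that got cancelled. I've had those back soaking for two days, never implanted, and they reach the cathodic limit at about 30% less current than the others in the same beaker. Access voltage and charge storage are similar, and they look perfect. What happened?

My best bet is drying and sterilisation during the prep, especially if they used ethylene oxide. That process can lower this coating's charge injection limit while charge storage looks unchanged, because a slow CV doesn't test what a short pulse can deliver. Use the prepped, rehydrated paddles as your baseline, since that is the state you'll implant them in.

The mechanism is uncertain, but you can narrow it down. Before running more CVs, measure all eight open circuit potentials against one reference. Then pulse at equal current and compare the starting potential and the polarisation after subtracting access voltage.

1. If the prepped four start lower but polarise by a similar amount, it's the resting potential, perhaps from partly reduced PEDOT. Hold one at the bench group's potential, staying below about +0.4 V versus Ag/AgCl, until the current settles. Retest immediately and the next day, since recovery may not last.
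2. If they start alike but polarise further, heat or drying may have tightened the hydrogel, or ethylene oxide may have reacted with it. If ion movement has slowed, the gap should narrow with longer pulses. Try several more days in saline at 37 °C and about 20 cycles from −0.6 to +0.6 V at 100 mV/s.
3. Disinfectant or detergent residue could produce either pattern, and is worth pursuing if the prep included a chemical soak. Wash a separate paddle in several changes of fresh saline, without cycling, and see whether that alone restores it.

Ask the unit exactly what they did, including cleaning agents, sterilisation method, temperature and drying. Then pulse test spare coated samples before and after each step, with one that is only dried and rehydrated, to find which is responsible.

Set your currents from the prepped paddles with extra margin for tissue, and recheck polarisation once implanted. If that leaves too little current, trial another sterilisation method. In future, qualify paddles after the full prep and rehydration, as the loss won't necessarily be 30% each time.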